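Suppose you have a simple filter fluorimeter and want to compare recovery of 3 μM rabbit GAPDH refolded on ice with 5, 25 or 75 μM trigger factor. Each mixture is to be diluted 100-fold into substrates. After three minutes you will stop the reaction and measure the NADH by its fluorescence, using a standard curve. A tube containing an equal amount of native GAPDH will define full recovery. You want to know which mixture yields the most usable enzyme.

**1. Can the three-minute readings be trusted to rank the mixtures?**

No. A single endpoint represents a rate only if product forms steadily from the start. These samples pass through a slow phase, even after dilution, because trigger factor holds on to largely folded monomers that must join into tetramers to work. The delay is longest at 75 μM, so that sample is penalized most. A weak signal does not show that its GAPDH is unfolded.

**2. How can the same instrument give a better measure?**

Build a time course by stopping aliquots from each assay at regular intervals. Plot NADH against time, keeping readings within the standard curve. After the plot curves upward, find the steepest run of points that lie on a line. Its slope divided by the native enzyme's slope is the fractional yield. Using this late slope is the change that matters most.

Work out the schedule with the 75 μM sample. Sampling for 30–60 minutes is a reasonable but untried first attempt, and you should go on if successive intervals still show rising rates. Bear in mind that a long incubation can slow as substrate is consumed and product collects.

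**3. If the 75 μM sample still ranks lowest, what should you do?**

Such a result is possible, and you need to know whether chaperone in the assay tube is responsible. Confirm that the 5 μM mixture lags, then start two assays from it. Each receives 0.05 μM trigger factor with the sample. Add another 0.70 μM to one, matching the 0.75 μM carried over from the top mixture. Test native GAPDH at both levels to expose any direct effect on activity, and sample everything until the rates are constant.

Identical refolded curves should send you looking for an effect during refolding. A lower final rate with extra chaperone calls for 0.75 μM in every assay, or for quoting yields as minima. If you see only a longer wait for the same rate, rank the mixtures by their steepest slopes and call the quantity recoverable activity.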